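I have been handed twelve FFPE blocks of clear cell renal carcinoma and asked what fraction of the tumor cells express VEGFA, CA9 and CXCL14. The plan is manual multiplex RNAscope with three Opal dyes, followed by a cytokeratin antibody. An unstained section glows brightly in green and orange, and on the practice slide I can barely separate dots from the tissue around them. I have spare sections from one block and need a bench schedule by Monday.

That glow calls for an alkaline peroxide photobleach, and its position in my schedule matters most. My instinct is to put it in pretreatment, but that impairs staining, probably because alkali degrades RNA before the probes bind. I would score expressing cells as negative. Putting it last could destroy the Opals.

So it goes after AMP3 and before the first HRP reagent, when the assembled trees can withstand it well enough to give countable dots.

I will pretreat normally, keeping the kit's peroxide block, then hybridize, run AMP1–3 and rinse in PBS. The slides will lie flat for 30 minutes on a white lightbox, in a clear dish of fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Thorough rinses in sterile deionized water and wash buffer will protect the HRP. Each channel then gets HRP, Opal and blocker, followed by cytokeratin, counterstain and mounting.

The evidence is only qualitative, so my spares get PPIB and dapB first, bleached and unbleached, imaged identically. I want lower background, steady PPIB counts and blank dapB. If counts drop, I will shorten the bleach.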